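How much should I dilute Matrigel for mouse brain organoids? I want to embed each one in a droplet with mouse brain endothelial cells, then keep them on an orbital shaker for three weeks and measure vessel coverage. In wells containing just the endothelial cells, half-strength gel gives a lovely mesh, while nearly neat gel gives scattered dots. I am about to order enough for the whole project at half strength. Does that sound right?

Budget for about 80% gel. Your wells show whether cells connect inside the matrix, but around an organoid the matrix is a temporary carrier. As it degrades and the tissue expands, the cells reach the surface, connect there and grow inward. Denser gel delivers them later, so scattered dots in a well do not rule it out.

The droplets must also survive rinsing and shaking. Geltrex droplets already break easily at 60%, which makes half strength a risky choice.

For each organoid, mix 20 µL of gel on ice with 5 µL of cells at 10 million per mL. Embed, set for 30 minutes at 37°C, and allow three static days before shaking.

These amounts rest on limited work with human organoids in Geltrex, so check them for mouse tissue and Matrigel. Run 70%, 80% and 90% through your real handling, all at 2,000 cells per µL. Count intact droplets, measure CD31 coverage and junctions, and look for ingrowth in sections. Dilute further only if the organoid networks are inadequate and the softer droplets survive.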